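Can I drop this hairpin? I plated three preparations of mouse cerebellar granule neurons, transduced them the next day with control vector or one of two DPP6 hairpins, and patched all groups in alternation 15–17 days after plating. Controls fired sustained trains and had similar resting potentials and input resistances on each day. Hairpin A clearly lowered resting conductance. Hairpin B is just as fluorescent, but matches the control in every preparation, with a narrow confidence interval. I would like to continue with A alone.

Yes, drop B. A working DPP6 hairpin can look inactive when granule neurons are patched at 8–10 days, because they are still maturing and much of the effect has yet to appear. Matched controls cannot fix that. However, you recorded at days 15–17, with stable controls that fired repetitively, so that explanation does not apply. Hairpin A also shows that these cultures could reveal an effect. Read the comparison as it stands: report B's difference from control with its confidence interval, call it ineffective in this assay, and continue with A.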